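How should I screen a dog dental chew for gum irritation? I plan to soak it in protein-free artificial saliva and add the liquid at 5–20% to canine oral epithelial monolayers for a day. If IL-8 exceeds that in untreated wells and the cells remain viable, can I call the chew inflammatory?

Not from that comparison. In primary human oral epithelial monolayers in EpiLife, those percentages of protein-free saliva alone increase IL-8 with dose, reaching roughly 15-fold without lowering viability. Whether dog cells follow suit is unsettled, so start by testing chew-free saliva at 5, 10, 15 and 20% against medium. Include a known IL-8 inducer with and without saliva, and trust a flat blank only if induction survives. If the blank responds, try 3D tissue where available, or less saliva, and remeasure. Choose your conditions from those readings, then compare each extract with its saliva-matched blank.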